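A drug vehicle is meant to carry a compound into an animal and do nothing else. In infected mice, however, mixtures of the solvents DMSO and polyethylene glycol can curb bacteria and inflammation, leaving a drug less disease to relieve.

L-glucose has a similarly modest assignment in worm experiments, which is to match the osmotic effect of ordinary glucose without being metabolised. It can nevertheless trigger the sugar response under study, so that the two forms seem hardly to differ.

Any reference that shares part of a treatment's action makes the treatment look weaker.

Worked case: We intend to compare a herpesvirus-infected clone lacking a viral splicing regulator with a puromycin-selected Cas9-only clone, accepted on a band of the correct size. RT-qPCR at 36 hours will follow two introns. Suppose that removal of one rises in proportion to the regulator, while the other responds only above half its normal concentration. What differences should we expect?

The selected clone corresponds to the vehicle, and the action it may share is removal of the regulator. In at least one line, for unknown reasons, such clones express far below the parental level while still supporting lytic replication. A band does not exclude this.

The answer thus depends on an unmeasured quantity. At a quarter of the parental level, the first intron would show a quarter of its true change. The second would show none, and would be wrongly called independent.

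Before interpreting either result, quantify the control's protein against serial dilutions of parental lysate, induced alongside it and run on the same blot. Replace a low expresser with a clone near the parental level, and calculate spliced/(spliced + unspliced) for both introns in parental, control and knockout cells.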